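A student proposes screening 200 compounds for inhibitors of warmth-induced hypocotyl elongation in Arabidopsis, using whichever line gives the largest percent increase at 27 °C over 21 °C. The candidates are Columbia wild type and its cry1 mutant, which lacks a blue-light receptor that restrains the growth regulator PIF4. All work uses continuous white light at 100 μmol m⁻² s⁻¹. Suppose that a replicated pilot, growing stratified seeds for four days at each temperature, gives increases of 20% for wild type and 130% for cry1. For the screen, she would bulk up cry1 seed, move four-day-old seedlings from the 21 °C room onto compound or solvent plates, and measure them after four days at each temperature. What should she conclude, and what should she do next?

A 130% response looks much easier to screen than a 20% one, and it makes sense that removing a brake on PIF4 would enlarge it. Could the percentage just reflect a tiny denominator? That seems unlikely, since cry1 is generally taller than wild type in white light. The mutant would miss compounds that act through cry1 itself, but that's a tolerable price for finding inhibitors of the elongation machinery.

Now think about what the seedlings actually experience. In the pilot, they are warm from the end of stratification, through germination and the first days of hypocotyl growth. In the screen, they spend that whole period at 21 °C, and meet warmth and compound only on days four to eight. The two treatment windows don't overlap at all.

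What state is a seedling in by then? Its hypocotyl grows mostly by expanding a fixed set of cells, and my understanding of Arabidopsis is that, in continuous light, much of this happens early, before growth shifts toward petioles and leaves. By transfer, those cells may have lost much of their responsiveness. The length already made also stays in the denominator, and any head start from faster warm germination is gone. If a seedling arrives at 3 mm and would add 0.5 mm in the cool, even a 130% boost to new growth gives 4.15 against 3.5 mm, only 19% more.

Older seedlings can respond to warmth, and cry1 might keep growing longer than wild type, so this collapse is a risk and not a certainty. Still, the pilot can't tell us whether the size of the response, or even the ranking, survives. She could end up testing 200 compounds against almost no signal.

She can confidently conclude only that cry1 responds more when warmed from germination. Before bulking seed, she should run both lines through the exact screening schedule, including transfer to solvent plates on day four, and choose the line from that eight-day result, screening only if its warm and cool lengths separate clearly.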